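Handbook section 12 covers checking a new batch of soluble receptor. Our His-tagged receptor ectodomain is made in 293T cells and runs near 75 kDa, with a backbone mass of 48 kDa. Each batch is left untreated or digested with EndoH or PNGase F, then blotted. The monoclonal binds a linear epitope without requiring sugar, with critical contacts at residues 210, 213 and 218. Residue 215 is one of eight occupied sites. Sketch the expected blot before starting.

PNGase F converts each glycosylated asparagine to aspartate, so digestion changes this antibody's epitope at residue 215.

1. Sketch the PNGase F lane as a dashed box at 48 kDa, marked "present but possibly undetected." A bold band is an unsafe prediction because a new charge between contacts may prevent binding, even when sugar is unnecessary.
2. Sketch untreated protein at 75 kDa and a probably visible EndoH lane, because EndoH retains the asparagine. Mixed glycans can smear toward backbone size, whereas mostly complex glycans barely shift.
3. Stain the same digests and run a duplicate anti-His blot, because these report digestion and recovery independently. Include enzyme alone to identify its band near 35 kDa.
4. Read any blank against those controls. Positive stain and tag signals indicate lost recognition. Two blank blots call for a transfer check, and a missing stained band as well suggests protein loss.
5. Record how this antibody behaves, since the supporting evidence is limited. To test the proposed cause, compare epitope peptides containing asparagine or aspartate.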